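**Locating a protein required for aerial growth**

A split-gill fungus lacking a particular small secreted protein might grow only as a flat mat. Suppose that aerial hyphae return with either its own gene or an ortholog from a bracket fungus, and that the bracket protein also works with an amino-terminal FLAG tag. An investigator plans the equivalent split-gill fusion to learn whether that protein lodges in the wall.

The new fusion needs its own test of function. Identical tagging can preserve one ortholog and inactivate another, as is established for one pair of small secreted fungal proteins. In other families, plans should allow for complete failure. Wall staining is no substitute, because inactive fusions can reach the native compartment. Using matched signal peptides, regulatory sequences and hosts, grow about three independent tagged lines beside the untagged complement, empty-vector mutant and wild type. Proceed to microscopy with the fusion once it restores aerial hyphae as the untagged protein does.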